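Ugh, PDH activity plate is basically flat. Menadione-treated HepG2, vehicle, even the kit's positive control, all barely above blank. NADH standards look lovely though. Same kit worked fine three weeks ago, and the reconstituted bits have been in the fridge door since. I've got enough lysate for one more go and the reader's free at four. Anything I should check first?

Check the reconstituted reagents first, as one has probably died in the fridge door. Good NADH standards show that the reader and color chemistry work, but they don't test the PDH substrate mix. That's my main suspect, and the positive control may have gone off too. Check the insert, since these often need freezing once reconstituted.

Before four, run a few wells without your lysate: a blank and positive control with old reagents, and the same with fresh ones if you can borrow some. Include freshly lysed spare cells, which will distinguish a dead control from a dead mix. Bring the buffer to room temperature, tick off each component in case one was missed, and read kinetically for 20 to 30 minutes at the kit's temperature. If the reader is busy, obvious color over blank is enough.

If only fresh reagents work, use those. If fresh lysate works with the old mix, the control has died and your samples may have lost activity too, so try one vehicle well before committing the rest.

If nothing develops, skip the slot and keep your lysate at minus 80 until replacements arrive. Freeze those in single-use aliquots as the insert allows. For the real run, include no-substrate wells for each condition, since residual menadione can redox cycle and distort the dye signal.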